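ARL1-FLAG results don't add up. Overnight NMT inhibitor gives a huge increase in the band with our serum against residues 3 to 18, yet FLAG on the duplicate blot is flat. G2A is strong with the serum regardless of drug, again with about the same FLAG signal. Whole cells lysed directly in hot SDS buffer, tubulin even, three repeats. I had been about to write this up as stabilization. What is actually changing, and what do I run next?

Most likely, the serum's ability to bind ARL1 is changing while the amount stays constant. ARL1 is myristoylated on Gly2, right beside your peptide, and that lipid survives hot SDS and can mask the epitope. The inhibitor lets unmodified protein accumulate, whereas G2A is never modified and so is always strong. With FLAG flat, these data don't support stabilization.

I would run these next:

- Probe one membrane for serum and FLAG in two colors, using a dilution series to exclude FLAG saturation. Include untransfected cells and, if available, an antibody against a distant ARL1 epitope.
- Test masking directly by competition or ELISA with matched peptides starting at Gly2, with and without myristate. Better still, blot equal amounts of recombinant ARL1 made with and without NMT. The serum should favor the unmodified form.
- Confirm loss of myristoylation by labeling cells with alkyne myristate, followed by FLAG immunoprecipitation and click detection. Wild-type labeling should fall with drug, and G2A should be negative.

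If these agree, report increased unmyristoylated ARL1 with unchanged total protein. You only need a chase if you want to make a separate claim about turnover.

Keep that serum, because its ratio to FLAG could be a handy readout of NMT inhibition. G2A provides an approximate unmodified reference, though the substitution may itself affect binding.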